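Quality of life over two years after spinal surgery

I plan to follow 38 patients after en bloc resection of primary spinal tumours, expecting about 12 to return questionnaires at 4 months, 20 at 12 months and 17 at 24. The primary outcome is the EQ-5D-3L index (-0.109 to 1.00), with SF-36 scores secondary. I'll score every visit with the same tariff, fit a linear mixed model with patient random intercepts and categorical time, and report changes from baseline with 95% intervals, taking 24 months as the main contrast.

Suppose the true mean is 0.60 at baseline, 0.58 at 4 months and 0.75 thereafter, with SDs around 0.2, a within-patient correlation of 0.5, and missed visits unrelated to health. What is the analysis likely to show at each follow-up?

Missing half or more of the questionnaires looks worrying, but missingness unrelated to health costs precision without biasing the model. With an SD of 0.2 and a correlation of 0.5, individual changes also have an SD of 0.2. Assuming all 38 provide baselines, standard errors will be roughly 0.05 at 4 months and 0.045 later, giving about 90% power for your main contrast.

Allowing for sampling variation, expect no detectable change at 4 months (about −0.02, 95% interval roughly −0.12 to 0.08), followed by a clear improvement of about 0.15 at both 12 months (roughly 0.07 to 0.23) and 24 months (roughly 0.06 to 0.24).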